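Tests tuned on easy targets tend to turn differences of degree into apparent differences of kind. Whatever falls short of the threshold looks the same as nothing at all.

Biochemists meet this when using an inhibitor to measure one subunit's contribution to the proteasome, the cell's protein shredder. A dose calibrated on a sensitive form of the complex leaves another form partly active, possibly because a neighbouring subunit alters the site. The surviving activity is credited to the wrong subunit.

Immunologists meet it when a stain for the protein LRRK2, dependable in human cells, cannot distinguish normal mouse cells from those lacking the gene. Mice probably just make less. In both cases, success on the easy target lends the test undeserved authority.

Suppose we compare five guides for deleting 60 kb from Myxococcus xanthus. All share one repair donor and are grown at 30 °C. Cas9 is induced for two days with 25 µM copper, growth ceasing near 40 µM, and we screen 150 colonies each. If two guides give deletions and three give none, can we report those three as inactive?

The two successes, like the sensitive proteasome and the human cells, vouch only for targets as responsive as themselves. The other guides may need more Cas9 than this dose provides. Their zeros mean frequencies below about 2% under this induction, and "inactive" could condemn usable guides.

The inhibitor dose is capped by specificity, whereas copper seems capped by Cas9 toxicity. Yet that cap applies to continuous exposure. Cells can endure about five times the arresting concentration for one generation and recover afterwards.

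So grow the three strains uninduced, wash them, and give 200 µM copper for four hours. Plate without inducer, and screen about 300 colonies each, with uninduced and mildly induced controls. The evidence for rescue is thin, and some guides may stay negative, but withhold the label until this retest is done.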